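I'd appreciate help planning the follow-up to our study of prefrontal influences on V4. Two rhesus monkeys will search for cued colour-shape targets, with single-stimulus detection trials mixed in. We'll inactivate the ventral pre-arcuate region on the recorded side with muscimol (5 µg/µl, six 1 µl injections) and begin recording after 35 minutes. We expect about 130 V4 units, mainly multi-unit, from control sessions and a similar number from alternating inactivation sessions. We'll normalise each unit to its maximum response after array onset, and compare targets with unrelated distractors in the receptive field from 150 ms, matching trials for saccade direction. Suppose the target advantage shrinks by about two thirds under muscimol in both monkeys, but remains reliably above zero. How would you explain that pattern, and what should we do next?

My first thought is that control and muscimol sessions sample different units, so I need to ask what else could differ. If the muscimol units were simply less responsive, their raw target advantage would shrink too. But dividing each by its own maximum cancels a general gain change. What survives is an altered response shape, more background activity, or noise inflating the maxima of weak units. To explain this result, those would have to compress the normalised response to about a third in both monkeys. That seems unlikely with about 130 units per condition, alternating sessions and an injection far from V4, and it would be obvious in the early visual responses and detection trials. If attention raises the control maximum, normalisation would actually understate the loss slightly.

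I also wonder about eye movements, since muscimol can bias where the monkeys look. Matching saccade direction removes the main spatial attention difference. Any remaining latency shift would have to displace most of the modulation from the analysis period, so I'd expect only a minor contribution, easily checked with latency-matched, pre-saccadic data.

Then there is the surviving third. Six injections may not silence the whole region, the other hemisphere is intact, and other frontal or parietal areas could contribute. Thirty-five minutes is a reasonable wait, although comparing early and late trials would reveal an effect still building.

I would conclude that the ventral pre-arcuate region makes a major causal contribution to feature attention in V4, without treating the remainder as proof of a second source. Next I'd confirm preserved responses and selectivity in the detection trials, then record the same V4 units before and after muscimol or saline while monitoring prefrontal silencing. If the remainder disappears with fuller or bilateral inactivation, it reflects spared pre-arcuate input. If it persists despite verified silencing, I'd test the frontal eye field and parietal cortex.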